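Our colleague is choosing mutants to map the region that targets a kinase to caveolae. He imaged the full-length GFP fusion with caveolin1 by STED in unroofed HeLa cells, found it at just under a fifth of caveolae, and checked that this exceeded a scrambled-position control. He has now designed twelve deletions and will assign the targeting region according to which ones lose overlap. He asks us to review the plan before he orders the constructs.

The order should wait, because this screen could map a clathrin-targeting region and give it the wrong name. Many caveolae sit against clathrin coats, close enough for a kinase on the coat's edge to register as caveolar. That can yield the same overlap as real binding to a subset, and scrambling positions cannot tell them apart. A deletion that released the kinase from clathrin would look exactly like the hit he wants.

He should first image the full-length kinase, caveolin1, and clathrin heavy chain in one preparation, with cavin1 and dynamin2 in parallel as caveolar and clathrin-associated standards. For every caveola, he should record whether kinase signal exceeds background within 75 nm of the center, and how far away the nearest clathrin edge is. Caveolae beyond 100–150 nm count as isolated, although this untested threshold needs varying.

If the kinase follows isolated caveolae at levels above chance and dynamin2, he can proceed, keeping all three labels for the mutants. If overlap occurs only next to clathrin, he has not yet shown any caveolar targeting to map.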